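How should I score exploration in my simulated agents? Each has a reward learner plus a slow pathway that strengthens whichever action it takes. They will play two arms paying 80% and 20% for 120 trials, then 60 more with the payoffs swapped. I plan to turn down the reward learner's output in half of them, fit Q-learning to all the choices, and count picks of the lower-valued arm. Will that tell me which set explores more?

Not by itself. Once the fitted values cross, every pick of the formerly better arm counts as exploration. Your slow pathway is a habit, and weakening reward control can let it raise that count even dozens of trials after the swap.

Compare the two sets before the swap as well as late after it. Then pass agents differing only in habit strength, only in randomness or only in learning rate through your whole analysis. Unless it tells them apart, report a "lower-value choice rate" and name habit, randomness and slow relearning alongside exploration.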